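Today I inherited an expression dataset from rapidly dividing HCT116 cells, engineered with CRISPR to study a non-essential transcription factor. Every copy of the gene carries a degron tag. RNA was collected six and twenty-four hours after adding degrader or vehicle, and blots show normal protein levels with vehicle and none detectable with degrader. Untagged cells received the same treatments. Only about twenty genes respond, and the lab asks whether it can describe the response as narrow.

Twenty genes is a short list, so could a larger response have come and gone? That can happen when lentiviral knockout pools divide for a week before anyone samples them. Cells that escaped the knockout may outgrow the others, or the null cells may adapt. Experience with this is mixed, and with such a pool I would check by repeating at days 3–5.

Here the factor was present until the degrader went in, and the first RNA was taken six hours later. Depletion covered the whole culture, and there were no days of growth in which it could be replaced or settle into a new state. I am already looking at the early response.

I will therefore do the standard analysis, testing degrader against vehicle at each time and using the untagged cells to account for effects of the compound itself. If the replicates agree and the list stays short, the lab can write that removing this factor changes few genes during the first day under these conditions.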